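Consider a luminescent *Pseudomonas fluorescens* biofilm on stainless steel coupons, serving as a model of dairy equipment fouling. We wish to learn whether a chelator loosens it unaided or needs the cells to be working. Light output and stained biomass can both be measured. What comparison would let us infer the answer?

Let fractional removal be R = 1 − (biomass with chelator)/(biomass with matched vehicle). As a simple model, write R = P + aD, where P is passive removal, D is activity-dependent removal and a is the fraction of activity remaining. An inhibitor isolates P only when a approaches zero. If a stays near one, R barely changes and removal falsely appears passive.

We therefore cannot assume that preservative sodium azide, 0.02–0.2%, suffices. Day-old *Salmonella* Typhimurium biofilms in microplates need about 6% for 2 hours to lose their light, and that figure may not transfer to *Pseudomonas* on steel. Taking light as a proxy for a, we read 0.5–10% azide against untreated coupons every 15 minutes and choose the least exposure giving full suppression. This highly toxic solution stays clear of acids and drains.

Since a must remain low, azide stays in while we measure R at 2 and 4 hours. Since dead cells also go dark, we add washout coupons and viable counts. Since 6% azide brings 0.92 M salt, which conceivably changes both light and R, we also run equimolar NaCl.

We accept a silencing dose that reversibly blocks a disperser known to need active cells, and estimate D as uninhibited R minus inhibited R. If salt alone gives the same pattern, we use a low-salt arrest instead.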